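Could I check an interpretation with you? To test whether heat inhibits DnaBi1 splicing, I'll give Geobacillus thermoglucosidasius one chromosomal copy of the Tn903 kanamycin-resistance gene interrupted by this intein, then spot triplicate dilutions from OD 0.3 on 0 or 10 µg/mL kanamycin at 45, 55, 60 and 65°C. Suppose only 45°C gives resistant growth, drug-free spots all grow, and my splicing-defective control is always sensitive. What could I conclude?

At first sight, it looks as though splicing fails at 55°C and above. The drug-free spots show that the cells tolerate the heat, and the defective intein shows that resistance requires splicing.

But growth also needs the spliced enzyme to work, and Tn903 comes from a mesophile. Its kanamycin phosphotransferase could well unfold by 55°C, which is why selection in Geobacillus normally uses a thermostable kanamycin nucleotidyltransferase. Perfect splicing followed by heat inactivation would give exactly your pattern. Would the splicing-defective control distinguish the two? No, it stays sensitive either way.

You need intein-free Tn903 at the same locus, under the same promoter, at all four temperatures. If that also fails at 55°C, this reporter can't address splicing there. If it stays resistant, the defect depends on the intein, and a blot of precursor and product would help separate blocked splicing from precursor loss.

For now, you could conclude that splicing supports resistance at 45°C, but not that heat inhibits splicing.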